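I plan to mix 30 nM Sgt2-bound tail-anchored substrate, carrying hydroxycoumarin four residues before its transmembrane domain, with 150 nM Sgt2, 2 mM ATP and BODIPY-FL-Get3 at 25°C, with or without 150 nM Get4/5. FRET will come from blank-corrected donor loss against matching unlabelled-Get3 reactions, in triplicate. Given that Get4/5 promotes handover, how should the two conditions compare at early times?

The substrate starts on Sgt2 with no acceptor nearby. As it moves onto BODIPY-FL-Get3, the coumarin comes within transfer range and its emission falls, so donor loss follows formation of the Get3–substrate complex.

Hydroxycoumarin is sensitive to its surroundings, and a dye only four residues from the transmembrane domain could well change brightness on moving between chaperones. That would matter if you measured donor loss against the starting Sgt2 complex. Your reference, however, is a matching reaction with unlabelled Get3, in which the substrate undergoes the same handover and the same change of environment. Taking 1 − F(labelled)/F(unlabelled) at each time isolates the quenching due to the acceptor, and any direct effect of Get4/5 on the dye is likewise present in its own reference. A brightness change could modestly alter the shape of the curves, but it would do so through the same relationship between handover and signal in both conditions, leaving their order intact.

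Get4/5 binds ATP-loaded Get3 and, through Get5, recruits Sgt2, bringing the two chaperones together for transfer. Without that bridge, handover depends on less productive encounters, while the extra Sgt2 competes for any released substrate.

At early times, the reaction with Get4/5 should therefore show faster donor loss and higher FRET than the reaction without it. Both should start near zero, and the steeper initial rise with Get4/5 can be read as faster delivery to Get3.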